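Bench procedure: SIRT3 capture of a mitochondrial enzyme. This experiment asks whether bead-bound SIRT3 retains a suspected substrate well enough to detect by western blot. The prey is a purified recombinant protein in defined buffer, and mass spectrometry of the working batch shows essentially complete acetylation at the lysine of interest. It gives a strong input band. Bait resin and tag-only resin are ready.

Sirtuin pull-downs can miss endogenous substrates when cells remove the acyl group before harvest, which is the reason for pretreating cultures with nicotinamide. Here the prey is already known to be acetylated, and the tube contains no cellular deacylases. Proceed with the ordinary binding assay.

1. Equilibrate both resins in cold binding buffer, so that storage solutions do not affect the comparison.
2. Set aside a measured portion of prey as input, which lets you estimate the fraction recovered.
3. Mix equal amounts of prey with each resin at 4°C. Leave out NAD⁺, since SIRT3 would use it to turn the substrate into product.
4. Wash the resins identically, because unequal washing can create an apparent difference in binding.
5. Elute and blot beside the input. Signal above the tag-only lane indicates binding to SIRT3.
6. Record an empty bait lane as no detectable binding under these conditions, bearing in mind that brief interactions may not survive washing. Test catalysis separately, since retention alone does not show deacetylation.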